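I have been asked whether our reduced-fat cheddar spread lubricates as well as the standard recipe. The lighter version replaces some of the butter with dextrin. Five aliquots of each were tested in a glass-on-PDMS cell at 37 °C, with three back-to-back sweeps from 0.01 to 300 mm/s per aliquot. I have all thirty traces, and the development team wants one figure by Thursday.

My instinct is to drop sweep one as running-in. But these are emulsions, and sliding may coalesce their fat into a film that stays in the contact. The standard recipe could lose more friction that way than the dextrin one, so later sweeps could hide a real gap while agreeing nicely with each other.

The figure should therefore show first sweeps only, as the mean and standard deviation of five aliquots at each speed. I must confirm that nobody ran the contact in with spread loaded. Sweeps two and three get their own averages underneath.

I cannot assume the size of the change, so I will calculate (μ₁ − μ₃)/μ₁ from each aliquot's first and third peak friction. I will also check peak widths and search unsmoothed first sweeps for dips, beyond which the spread may already be altered.

Then I will compare recipes at the boundary peak and at 10 and 100 mm/s, within the proposed eating range, where gaps may be smaller. Coalescence is only an inference, so I will request microscopy before and after sliding.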